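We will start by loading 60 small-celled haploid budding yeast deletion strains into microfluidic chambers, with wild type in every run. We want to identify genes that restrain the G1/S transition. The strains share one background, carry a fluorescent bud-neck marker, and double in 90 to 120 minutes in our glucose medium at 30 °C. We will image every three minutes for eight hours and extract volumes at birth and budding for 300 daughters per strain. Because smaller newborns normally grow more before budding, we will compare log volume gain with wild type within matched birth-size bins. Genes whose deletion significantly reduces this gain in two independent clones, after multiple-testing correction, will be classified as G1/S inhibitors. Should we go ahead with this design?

Matching on birth size deals with the most obvious problem. A mutant that is small only because its mothers make small buds should fall on the wild-type curve, whereas one lacking a brake like Whi5 should fall below it. But reading a lower volume gain as an earlier transition requires that the strains grow at similar rates, or that cells wait for a set size however long it takes.

These strains double in 90 to 120 minutes, and daughter size control is imperfect, with part of G1 behaving like a timer. For exponential growth, log volume gain equals growth rate multiplied by time. If two equally sized newborns both bud after 40 minutes, the one doubling in 90 minutes gains 0.31 natural log units and the one doubling in 120 gains 0.23. That is a quarter less with no advance in budding. A longer G1 could offset some of this, but even at 48 minutes the slower cell gains only 0.28. A deletion that delays budding could therefore be scored as removing an inhibitor. Choosing small strains makes this more likely, since ribosome and nutrient-signaling defects often reduce both size and growth rate.

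Could the imaging interval matter too? Three minutes corresponds to about two percent growth, and that timing error largely averages out over 300 daughters. Poor overlap in birth size could cost power for the tiniest mutants, but comparing within shared bins avoids extrapolation. Neither worries me much. The growth effect, however, is systematic, so it would repeat in both clones and survive multiple-testing correction.

I would go ahead with the imaging but change the classification rule, because I am fairly confident it risks mislabeling slow growers. Extract birth-to-budding time from the same movies, and call a gene a candidate G1/S inhibitor only if its deletion both reduces volume gain and shortens that interval at matched birth size. Strains with reduced gain alone should remain unresolved, since slower growth could explain them.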